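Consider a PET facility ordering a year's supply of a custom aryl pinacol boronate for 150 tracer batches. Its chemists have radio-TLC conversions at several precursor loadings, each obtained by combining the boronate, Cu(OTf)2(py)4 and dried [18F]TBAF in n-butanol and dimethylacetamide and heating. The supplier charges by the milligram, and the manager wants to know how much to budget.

These data may inflate the order, because combining everything at once can halve conversion at low loading. Remeasure first. Stir the dried [18F]TBAF in n-butanol with the copper solution for 5 minutes at room temperature, and only then add boronate and heat. Support for this rests on one substrate, so verify the gain with replicates of both sequences. Keeping the stir, reduce boronate and copper together to the lowest loading that meets the conversion target. Budget for milligrams = 150 × µmol per batch × molecular weight / 1000, plus a reserve.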